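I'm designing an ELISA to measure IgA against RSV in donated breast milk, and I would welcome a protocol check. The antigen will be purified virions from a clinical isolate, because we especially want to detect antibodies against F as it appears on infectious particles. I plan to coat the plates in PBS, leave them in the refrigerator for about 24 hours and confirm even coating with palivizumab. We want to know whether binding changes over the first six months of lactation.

The amount of F in a well and the amount still in its prefusion conformation are separate quantities, and palivizumab reports only the first. In a cold-sensitive clinical RSV isolate in suspension, a day at 4 °C leaves total F unchanged while removing over half of the prefusion signal and essentially all infectivity. Holding at 20 °C largely protects infectivity and partly protects prefusion F. Whether purified or plate-bound virions suffer the same loss is unsettled. If yours do, you would undercount prefusion-specific IgA on plates that pass your coating check, so compare temperatures before using the milk.

1. Coat wells from matching aliquots for 24 hours at 4 °C and for 24 hours at 20 °C. For the baseline, coat wells with freshly thawed virions for the shortest workable time, finishing all sets together.

2. Block as usual. Probe separate replicate wells with AM22, which binds only prefusion F, and with palivizumab. Detect both with HRP anti-human IgG, since your IgA conjugate will not recognize them.

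3. Calculate AM22/(AM22 + palivizumab) for each condition and divide by the baseline value. Conformational loss will appear as falling AM22 binding with steady palivizumab binding.

4. Monitor any stored virion suspension by dot blot alongside untreated material. Spot 2 µL in triplicate onto nitrocellulose, dry, block in 4% skim milk for 1 hour at room temperature and rinse in 1% milk. Probe separately with AM22 at 1:500 or palivizumab at 1:1000, follow with HRP anti-human IgG at 1:5000, develop by chemiluminescence and calculate the same normalized ratio.

If the refrigerated wells stay near baseline, keep your original protocol. If refrigeration lowers their prefusion signal, the first thing to try is coating in PBS at 20 °C for one to two hours. Look for a higher ratio with enough total F to read reliably, and on seeing that, use the short coating for every milk plate in the series.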